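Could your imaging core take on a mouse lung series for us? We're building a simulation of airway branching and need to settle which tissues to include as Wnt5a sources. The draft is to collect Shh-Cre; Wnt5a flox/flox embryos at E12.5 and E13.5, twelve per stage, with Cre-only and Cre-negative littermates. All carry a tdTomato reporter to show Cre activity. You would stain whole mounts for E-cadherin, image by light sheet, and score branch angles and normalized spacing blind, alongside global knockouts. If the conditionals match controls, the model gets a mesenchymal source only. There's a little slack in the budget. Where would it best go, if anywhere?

The model will lose its epithelial source if the conditionals look normal, so that outcome needs the closest examination. Normal branching could mean that epithelial Wnt5a is dispensable, but it could also come from an assay too coarse to see the defect. The global knockouts address this by showing whether blind scoring of angles and spacing detects Wnt5a loss at these stages. Twelve embryos per stage give a reasonable chance of seeing a substantial part of that effect, although a subtle contribution could escape.

Mesenchymal Wnt5a might also cover for the missing epithelial supply. That would matter for a claim that the epithelium normally contributes nothing, but it would still show that the remaining supply is sufficient, which is what a simplified simulation needs.

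The same normal lungs would appear if the epithelium were still making Wnt5a. Shh-Cre acts early in the foregut endoderm, which makes late deletion unlikely. However, tdTomato records recombination at its own locus, and one event turns a cell red, whereas removing Wnt5a takes two events at a locus that may recombine less readily. Uniformly red epithelium could therefore retain functional alleles, and because the protein is secreted, those cells could supply their neighbors. Nothing in the draft excludes this risk.

Abnormal branching would be easier to interpret. Shh-Cre disrupts one copy of Shh, but the Cre-only littermates would expose any effect of that, and normalized spacing limits confusion from differences in lung size. More embryos or another stage would thus add little.

The slack should go to measuring Wnt5a loss directly, using an in situ probe confined to the floxed exon on sections from a few extra E12.5 conditionals and controls. If the signal is present in control epithelium and absent from conditional epithelium, with mesenchymal signal preserved, normal branching supports a mesenchymal source alone, provided the global knockouts score as abnormal. If appreciable epithelial signal persists, the source should stay unresolved in the model until the cross is repeated with one null and one floxed allele.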